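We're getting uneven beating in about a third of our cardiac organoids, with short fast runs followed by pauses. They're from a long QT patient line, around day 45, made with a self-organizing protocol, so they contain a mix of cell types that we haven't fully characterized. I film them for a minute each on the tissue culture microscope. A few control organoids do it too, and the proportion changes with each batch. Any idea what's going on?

Most likely, competing pacemaker regions are taking turns as the organoids cool on the microscope. Affected controls and batch variation make me hesitant to blame long QT yet.

1. Fix the recording conditions first. Equilibrate for 20 minutes at 37°C with CO2, then film for five minutes at a consistent time after feeding. If the rhythm settles, it was handling.
2. If it persists, look for contractions starting at multiple sites, and stain regular and irregular organoids for troponin T, MLC2v and HCN4. Match sizes, since hypoxic cores can also disturb beating.
3. Test for true long QT events with a voltage dye, looking for prolonged action potentials and early afterdepolarizations, which video can't identify. Score blind across three batches.

If variability still dominates, compare purified ventricular monolayers on an MEA, ideally against an isogenic control.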